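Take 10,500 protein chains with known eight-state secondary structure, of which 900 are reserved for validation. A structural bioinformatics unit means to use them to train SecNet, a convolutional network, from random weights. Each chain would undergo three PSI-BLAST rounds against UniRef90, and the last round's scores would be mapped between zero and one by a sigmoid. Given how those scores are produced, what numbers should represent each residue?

Keep the first two rounds' scores side by side. The reasoning starts from how the search works.

Round 1 finds relatives of the query, and their alignment gives a profile, P1. At position i, amino acid a scores in proportion to log[q(i,a)/b(a)], where q is its estimated frequency there and b its background frequency. Searching with P1 produces P2, and searching with P2 produces P3. Since frequencies are estimated anew each time, P3 need not preserve what its predecessors contained.

To give the network both early estimates, define

x(i) = [P1(i,1), …, P1(i,20), P2(i,1), …, P2(i,20)].

Append amino acid identity and hidden Markov model features. In SecNet, this stack outperforms P3 alone by nearly two percentage points. Enter the scores raw, since the sigmoid lowers its accuracy by around half a point.

A student asks, "Is that guaranteed for our chains?"

No. The algebra doesn't prove a gain, and outcomes vary from lab to lab. Train both recipes on a subset with several seeds, then bootstrap their paired differences over validation chains. Keep the original if it clearly wins, and otherwise use the cheaper two-round input.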